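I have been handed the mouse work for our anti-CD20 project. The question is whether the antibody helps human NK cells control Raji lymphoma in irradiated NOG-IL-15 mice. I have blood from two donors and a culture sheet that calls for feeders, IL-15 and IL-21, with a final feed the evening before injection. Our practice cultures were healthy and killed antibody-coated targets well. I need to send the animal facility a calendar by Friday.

That final feed worries me. It would send highly activated cells into irradiated animals, which can lose weight within a day or two, severely with some donors. Human IFN-γ rises in plasma too, although it is not a proven cause. A harvest wash leaves the cells activated, and removing T cells addresses graft-versus-host disease, which comes later. I need to let the cells settle without cytokines first. The host's IL-15 will support them once they are in.

I will call injection day 0.

1. Around day −16, I will start a fourteen-day expansion, with a surplus to cover losses. I will avoid re-expanding thawed cells, which grow and engraft less well.
2. On day −4, I will irradiate at 0.9 Gy, since this strain handles 1.5 Gy poorly.
3. On day −2 comes the essential change. I will stain a sample, wash the remainder and reseed at one million per mL in RPMI with 10% serum. Neither this medium nor any later feed gets cytokines.
4. On day 0, I will stain again, looking for lower CD69 with preserved viability, CD16, NKp46 and NKG2D.
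5. I will weigh the mice, wash the cells and give one intravenous dose of ten million. Daily weighing and our approved humane endpoints follow.

Resting appears to preserve engraftment and antibody-dependent killing, but the evidence is slim and the best duration is unknown. Each donor therefore gets a pilot in irradiated mice. Passing means stable weight, little or no plasma human IFN-γ, and human CD45⁺CD56⁺ cells near day 21. Lingering activation or weight loss means trying four days of rest or a different donor.

Then I can run untreated, NK-only, antibody-only and combination groups. Mouse myeloid cells also engage the antibody, so crediting its effect to human NK cells will require Fcγ receptor knockout hosts that also express human IL-15.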